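**Reading fluid transport from epithelial domes in a DC field**

In a DC field, MDCK-II kidney domes deflate while the surrounding monolayer migrates toward the cathode (electrotaxis). When the PI3K inhibitor LY294002 stalls this migration, domes in nearly stationary regions inflate instead.

This matters when you infer transport from lumen volume. MDCK-II cysts in gel, with their apical side inward, swell within hours at 5–10 V/cm. Domes have their basal side inward, so their deflation looks like the same basal-to-apical transport. But shrinkage alone cannot distinguish outward transport from leakage or mechanical collapse.

Migration may damage the dome's rim and mask inward flow, but this has not been shown. The drug could instead act by altering transport, junction tightness or wall tension, so inflation does not establish the direction of transport in untreated domes.

To stall migration, use 25 µM LY294002. Avoid 50 µM, which reverses migration. Remove silicone stencils first, since they can absorb the drug. Preincubate for 60 minutes at 37 °C and perfuse at the same concentration.

A starting protocol borrowed from cysts is 7.5 V/cm (about 1.1 mA/mm²), with one hour of baseline, four of stimulation and three of recovery. Acquire 1 µm confocal slices every ten minutes, including the surrounding monolayer. A workable approach is to analyze only domes whose surroundings barely move. Select them without looking at volume.

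To check your system, image domes with and without the field, each with and without the drug:

- If untreated domes inflate in the field, skip the drug.
- If stalled domes inflate beyond drug-only controls, report field-driven inflation under inhibition.
- If those controls inflate equally, don't credit the field.
- If migration persists, adjust the dose.
- If stationary domes deflate, test for leaks.

The switch to inflation is not established for other cell types, substrates other than collagen IV-coated plastic, or other ways of stopping migration. Ordinary drug-free measurement suits MDCK-II cysts and mouse intestinal organoids, which inflate without stalling, although human pluripotent stem cell spheroids do not inflate.

If you cannot run the check, stall migration around MDCK-II domes with 25 µM LY294002, analyze stationary regions and report the result as a volume response under PI3K inhibition.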